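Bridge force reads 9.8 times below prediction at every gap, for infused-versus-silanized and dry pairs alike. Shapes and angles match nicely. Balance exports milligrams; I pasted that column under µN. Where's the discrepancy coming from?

The discrepancy comes from the pasted column. The balance reports mass, and 1 mg corresponds to 9.81 µN, so milligrams labelled as micronewtons read low by exactly the factor you see. Multiply the column by 9.81 and replot, keeping the raw export in its own column labelled mg so that it doesn't get converted twice. The matching shapes and angles, and the same factor for every gap and surface pair, give you no reason to suspect anything else, and nothing needs remeasuring.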